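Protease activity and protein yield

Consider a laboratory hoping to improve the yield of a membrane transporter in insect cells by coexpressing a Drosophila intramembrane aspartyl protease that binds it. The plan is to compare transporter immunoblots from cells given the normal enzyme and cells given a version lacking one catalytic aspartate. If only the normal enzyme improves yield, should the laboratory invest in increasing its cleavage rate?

First add an inactive protease that still has both catalytic aspartates. Begin with a substitution in the conserved PAL motif, and verify against a known substrate that it inactivates this particular enzyme.

The precedent is SPPL2c, which raises the level of its partner Frey when both are overexpressed. Its aspartate mutants bind Frey less well and do not raise it, yet its inactive PAL mutant does. The aspartates appear to hold Frey out of reach of degradation. How closely a fly enzyme follows this example has to be found by experiment.

Express the transporter with empty vector, wild type and each of the two mutants in replicate cultures. At similar protease levels, measure transporter abundance and cleavage of the known substrate. Improved yield with either inactive mutant shows that cutting is unnecessary. Loss of the benefit with both favors proteolysis only if they still associate with the transporter, which co-immunoprecipitation can test.

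The laboratory should invest in faster cleavage only if the inactive mutants retain binding and nevertheless fail to improve yield.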